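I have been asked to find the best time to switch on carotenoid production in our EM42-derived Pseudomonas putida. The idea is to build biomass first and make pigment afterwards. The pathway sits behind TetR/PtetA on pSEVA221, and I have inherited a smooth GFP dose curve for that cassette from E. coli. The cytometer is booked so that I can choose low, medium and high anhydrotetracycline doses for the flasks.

What catches my eye is that the curve comes from another host. I could assume the same shape with a raised floor, but this cassette on pSEVA221 can lose regulation altogether in EM42 derivatives, despite the low copy number. I should expect roughly 1-fold induction. My early and late flasks would then all be making pigment from inoculation.

That expectation has no independent retest that I know of, and labs get very different responses from Tet systems. Some cassettes carrying this very name switch well in P. putida, so I need to measure ours.

I will use the booking to compare no inducer with 0.5 µM, using GFP in our exact cassette and backbone in both species. I will sample at the start and after one and two hours. Empty-vector cells will show me what dark looks like. Then I will calculate (induced − empty)/(uninduced − empty) from median fluorescence.

If the peaks separate, I can titrate. If both are bright and the ratio is about one, I need to replace or retune the regulator before comparing production schedules.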